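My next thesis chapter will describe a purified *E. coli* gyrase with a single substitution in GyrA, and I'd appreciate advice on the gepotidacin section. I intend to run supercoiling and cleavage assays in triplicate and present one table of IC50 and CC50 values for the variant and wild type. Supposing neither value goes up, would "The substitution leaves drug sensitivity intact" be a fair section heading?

Your table needs a third column first. Gepotidacin-resistant gyrase can keep both values while its maximal cleavage falls about eightfold, because IC50 tracks catalysis and CC50 locates only the middle of each enzyme's own curve.

Take equal concentrations of both proteins through to saturating drug. Quantify nicked plasmid as a percentage of input, deduct each protein's zero-drug reading, and tabulate those net plateaus without normalizing them. Keep your heading if the variant stays close to wild type in both potency and plateau. If its plateau collapses, build the section around that evidence of resistance.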